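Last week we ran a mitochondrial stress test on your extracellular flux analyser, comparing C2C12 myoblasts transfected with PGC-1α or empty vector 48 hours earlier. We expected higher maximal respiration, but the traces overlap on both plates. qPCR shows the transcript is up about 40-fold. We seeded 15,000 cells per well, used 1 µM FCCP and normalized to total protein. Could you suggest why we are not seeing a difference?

The likeliest explanation is that too few cells make enough PGC-1α protein. A 40-fold transcript increase can come from a minority of cells, whereas the analyser averages the whole well. We suggest checking these in order:

1. Expression may be patchy. Stain for PGC-1α or its tag, and measure targets such as Cycs and Cox5b. Include a no-RT control, since plasmid DNA can inflate the transgene signal. If fewer than about half the cells are positive, optimize transfection or use adenovirus.
2. FCCP at 1 µM may not reveal the true maximum. Titrate from 0.25 to 4 µM in both groups, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
3. Mitochondrial biogenesis may need longer. If target transcripts are up but respiratory chain proteins are not, try 72 to 96 hours.
4. Density may be limiting your range. Compare 5,000, 10,000 and 15,000 cells in a 96-well plate, or 15,000 to 40,000 in a 24-well plate, checking raw oxygen levels for depletion after FCCP.

One staining experiment and one plate combining FCCP and density titrations should separate these. If targets stay flat despite good expression, try transduced myotubes, which have more of the partner factor ERRα.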